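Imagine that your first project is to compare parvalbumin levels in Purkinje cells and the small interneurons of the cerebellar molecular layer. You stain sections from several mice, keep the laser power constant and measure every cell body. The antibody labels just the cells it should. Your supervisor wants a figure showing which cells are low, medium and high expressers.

Now, what have you established so far? You know who has the protein. To say who has more, you must assume that the antibody detects it equally well in both cell types, and that can fail. The same cell can look weak with one specific antibody and strong with another. Calcium binding or fixation might hide an epitope, although the cause is unknown and the evidence is limited and mostly qualitative.

Would percentiles rescue you? They would not, because the order itself may be wrong. More mice would simply repeat the error.

So you co-stain with an antibody from another host, preferably recognizing another epitope, and check that the two do not compete. Outline cells with an independent marker and subtract background in both channels. Make your three groups twice, once per antibody, and cross-tabulate them for each cell type, since a good overall correlation can conceal one discordant type. Believe a difference when both antibodies give its direction and disagree little compared with its size. Until then, your legend names the reagent and says "less intensely labeled."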